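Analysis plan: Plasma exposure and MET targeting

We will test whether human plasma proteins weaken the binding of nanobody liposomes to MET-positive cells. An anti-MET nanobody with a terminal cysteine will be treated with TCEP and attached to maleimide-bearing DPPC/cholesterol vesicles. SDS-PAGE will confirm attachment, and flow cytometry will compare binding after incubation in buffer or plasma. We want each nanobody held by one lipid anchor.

Reduction will last only 5 minutes at room temperature, using a 200-fold molar excess of TCEP, followed by desalting. Vesicles will contain 4 mol% each of maleimide-PEG-DSPE and methoxy-PEG-DSPE. A 15-minute room-temperature reduction with 8 mol% maleimide yields an overly heavy conjugate, probably through extra lipids attaching at the opened internal disulfide. Because support is limited to qualitative gels of one nanobody, we will couple briefly and harshly reduced protein to one vesicle batch and run both beside free nanobody. If harsher treatment raises the heavy share, plasma assays will use the gentlest condition that couples well.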